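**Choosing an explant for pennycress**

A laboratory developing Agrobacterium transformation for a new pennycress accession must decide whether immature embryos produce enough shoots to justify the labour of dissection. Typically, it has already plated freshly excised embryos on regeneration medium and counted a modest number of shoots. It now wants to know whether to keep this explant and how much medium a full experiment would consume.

Measure regeneration in embryos that have been both wounded and inoculated, without selection, before deciding. A culture without bacteria is not necessarily the best case. In the related crop camelina, inoculation can roughly double the yield of pricked embryos while doing little for intact ones, so testing each factor alone can condemn a useful explant. That evidence is preliminary, and pennycress may instead lose shoots. Use these camelina conditions as a starting point for your own measurement.

1. Excise embryos at the mid-walking-stick stage and pre-culture them for three days.
2. Assign at least three dishes of 20 to each of five groups: untreated, pricked, inoculated, pricked and inoculated, and pricked and mock-inoculated. The mock separates bacterial effects from those of media and handling. If embryos are scarce, give priority to pricking with real inoculation.
3. Prick the hypocotyl three to five times with a 0.3 mm needle immediately before inoculation.
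4. Immerse in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone. Apply a 450 mbar vacuum for three minutes, release slowly, wait twelve minutes, and blot.
5. Co-cultivate for 48 hours at 21°C in darkness.
6. Allow four weeks for shoot initiation, two for elongation, and four for rooting. Give all groups 150 mg/L Timentin and no selective agent.
7. Calculate adventitious shoots per starting embryo, with dishes as replicates. Check whether inoculation adds more shoots to pricked embryos than to intact ones.

Judge the explant by the combined treatment, and multiply that yield by the planned embryo number to estimate demand. Recount during elongation before pouring rooting medium. Transgenic yield needs a separate estimate under selection, with every plant screened by PCR, because many survivors may be untransformed.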